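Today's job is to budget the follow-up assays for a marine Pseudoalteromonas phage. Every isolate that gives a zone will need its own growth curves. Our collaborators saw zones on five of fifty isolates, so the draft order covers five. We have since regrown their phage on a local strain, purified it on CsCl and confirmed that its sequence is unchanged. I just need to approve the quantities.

That five describes their stock. A different producing strain can shift spot range severalfold, so ours might inhibit fewer isolates or even thirty-five. Identical sequence, CsCl banding and even matching restriction-modification genes cannot exclude this, since host-dependent DNA modification could escape all three checks. Evidence for shifts that large is limited, so I should measure before ordering. I will grow the phage on both strains, spot all fifty isolates at equal titre in triplicate, and budget from our stock's result. Dilution plating will check whether the zones reflect replication.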